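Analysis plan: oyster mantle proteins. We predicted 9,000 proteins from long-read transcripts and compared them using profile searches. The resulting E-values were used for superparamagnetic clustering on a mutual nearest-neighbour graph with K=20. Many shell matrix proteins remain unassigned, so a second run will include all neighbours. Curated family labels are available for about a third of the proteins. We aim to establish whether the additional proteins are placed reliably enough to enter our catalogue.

A hasty comparison would charge every extra error to the added proteins. However, raising K also adds links to established clusters, whose members can supply most new errors while newcomers are mostly correct. Evidence for that split is limited, so we will measure it: error change = change among shared proteins + errors among gained − former errors among lost. For the catalogue, we will cluster at K=2, 6, 20, 64 and all neighbours, freezing assignments after each stage and carrying forward only unassigned proteins and one central representative per cluster.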